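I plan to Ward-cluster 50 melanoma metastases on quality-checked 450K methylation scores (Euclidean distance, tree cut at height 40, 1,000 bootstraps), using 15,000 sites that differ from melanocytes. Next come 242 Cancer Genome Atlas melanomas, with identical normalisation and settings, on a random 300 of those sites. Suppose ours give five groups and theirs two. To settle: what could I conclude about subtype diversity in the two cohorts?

Ward clustering was developed for grouping objects described by one common set of measurements. Within such a table, merge heights share a scale. Carrying a fixed cut to another table silently assumes comparable numbers of variables and samples. Methylation scores suit the method, but these two tables meet neither condition, and identical normalisation does not repair that.

The main risk is the number of sites. Squared Euclidean distance sums over sites, so a random 300 out of 15,000 retains about one fiftieth of it, making distances roughly seven times smaller. The larger cohort partly offsets this, because Ward heights also grow with cluster size. In the usual implementation, 242 samples rather than 50 raise the major merges by roughly the square root of 4.84, or 2.2. With identical biology, those merges in the Atlas tree would therefore sit at about 0.3 times the height. Cutting it at 40 resembles cutting the first tree near 130, easily enough to turn five groups into two. The exact factor depends on the Ward variant, and bootstrapping simply repeats the mismatch.

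A second risk is that 300 sites miss some subtypes. Broad patterns should survive, since a signature covering 10% of sites would retain about 30. Narrow signatures could disappear, but this is probably secondary to the change of scale.

Five groups against two would therefore support no conclusion about relative subtype diversity, because fewer Atlas groups are expected from the procedure alone. Both cohorts should be analysed on the same sites, preferably all 15,000, with repeated Atlas subsamples of 50 and the group number chosen by stability or silhouette width. Reclustering the original 50 on the same 300 sites at height 40 provides a quick check, and the five groups will probably collapse to one or two.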